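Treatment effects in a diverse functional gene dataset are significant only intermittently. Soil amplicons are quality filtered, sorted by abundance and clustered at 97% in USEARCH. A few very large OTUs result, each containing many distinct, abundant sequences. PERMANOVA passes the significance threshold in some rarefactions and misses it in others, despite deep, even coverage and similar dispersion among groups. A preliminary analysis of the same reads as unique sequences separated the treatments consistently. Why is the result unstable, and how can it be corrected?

Most likely, greedy clustering is merging variants that respond differently to treatment. Abundance-sorted centroids absorb their neighbours, opposing responses cancel, and the weakened effect sits near the threshold, where random subsampling tips it either way.

- Confirm this by plotting the abundant sequences within the largest OTUs by treatment.
- Recluster at 97% with mothur's OptiClust, which optimizes assignments using pairwise distances. Tightening greedy clustering to 98% can multiply OTUs without stabilizing the result.
- Also denoise with UNOISE3 or DADA2, remove chimeras and frameshifts, and analyse the resulting variants. Raw unique sequences include errors, which can mimic treatment effects if these coincide with sequencing runs.
- Check stability across about ten rarefactions of each full table, since rarer OTUs may carry the signal. Then average distances over 100 or more rarefactions using vegan's avgdist, and run one PERMANOVA with 9,999 permutations to reduce random fluctuation.

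Report R² for variants and for both clustering methods. If separation disappears after denoising, check for batch effects and treat the evidence as inconclusive.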